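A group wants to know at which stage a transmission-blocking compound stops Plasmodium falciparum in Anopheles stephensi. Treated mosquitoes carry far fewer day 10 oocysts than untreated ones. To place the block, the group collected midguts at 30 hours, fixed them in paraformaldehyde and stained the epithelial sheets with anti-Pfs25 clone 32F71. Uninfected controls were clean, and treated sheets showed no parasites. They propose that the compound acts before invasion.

First, split a known infected batch and compare unfixed staining with the fixation used. Bloodmeal ookinetes from untreated mosquitoes will do.

**1. Why must this precede any conclusion about the compound?**

Clone 32F71 apparently fails to recognise paraformaldehyde-fixed ookinetes, so even heavily invaded sheets can look empty. An altered epitope is the likely but unproven cause. Uninfected controls are blank whether detection works or fails.

**2. How should each stage be counted in both groups?**

For bloodmeal ookinetes, air-dry homogenate on coated slides, fix for two minutes in ice-cold acetone and apply the antibody. For invasion, examine complete, oriented series of Giemsa-stained 2 µm sections at 28–32 hours, counting each parasite once. For early oocysts, stain intact, unfixed guts at 56–62 hours without detergent.

**3. What would support a block before invasion?**

Sections should show ookinetes inside the epithelium of untreated guts but few in treated guts, with correspondingly fewer early oocysts. The smears then indicate whether ookinetes formed at all. Blank fixed sheets cannot establish either point.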